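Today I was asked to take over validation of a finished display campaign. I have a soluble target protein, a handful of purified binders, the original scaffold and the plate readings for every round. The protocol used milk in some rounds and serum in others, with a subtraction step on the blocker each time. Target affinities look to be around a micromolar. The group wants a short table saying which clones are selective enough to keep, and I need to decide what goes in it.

My instinct is to leave out blocker proteins, since they were subtracted. But that only describes what the protocol was meant to do. A clone could have survived and bind a blocker protein as well as it binds the target. Perhaps the protein is masked in the mixture, or changes shape once purified and immobilised. Neither explanation is proven, and there is too little evidence to give odds, so I need to measure.

First I'll inventory both milk and serum, looking for the target's fold as well as its sequence. If the target were vitamin D-binding protein, for instance, albumin itself would be a relative and could not serve as my unrelated control. If neither blocker has a relative, I'll turn to homologues in the samples we intend to analyse.

Second, I'll plot blocker-only phage ELISA signal beside target signal for each round. Substantial background would make me more concerned about cross-reactive clones.

Third, and above all, I'll get the purified blocker homologue, note its preparation and test it before any other control.

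Fourth, I'll add an unrelated protein the phage encountered, plus a charge-matched one if there's room. These reveal stickiness, but passing them says little about a shared epitope.

Fifth, target and homologue get matching twofold series from about 0.08 to 10 µM, extended downward if they saturate. Unrelated proteins get the top concentration.

Sixth, the original scaffold goes across the same panel, to show whether any binding predates selection.

Seventh, my table will give Kd(homologue)/Kd(target) per clone, from the same orientation and model. A value near one means no discrimination. I'll flag constants above 10 µM as approximate, and label them apparent if oligomers and dense coating are involved.

Homologue binding with all other controls negative would point to a shared epitope. If nothing is selective enough, I'll suggest switching blocker, counter-selecting on purified homologue and repeating these measurements.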